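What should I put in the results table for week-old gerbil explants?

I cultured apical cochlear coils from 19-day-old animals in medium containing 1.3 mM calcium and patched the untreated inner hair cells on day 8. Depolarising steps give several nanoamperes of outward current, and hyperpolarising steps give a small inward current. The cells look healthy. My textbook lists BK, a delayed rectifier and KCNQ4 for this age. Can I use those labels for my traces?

Copying those labels would probably report a current your cells have lost and miss one they have regained. Eight days of recordable cells is expected for gerbil, but fast BK normally disappears by about day 5 in that medium. Your outward current is most likely the delayed rectifier, I_K. The inward one probably includes the immature rectifier I_K1, which reaches around 100 pA by day 8.

To check, step from −84 mV to about −25 mV. The current at 0.7–1 ms is BK, and the additional current at 160 ms is I_K. Next, hyperpolarise from −64 mV. I_K1 activates, whereas KCNQ4 deactivates. Keep very negative voltages out of your leak fit, or you will subtract I_K1.

The cause is millimolar calcium, which closes most resting transducer channels and withdraws the depolarisation that keeps cells mature. Next time, add roughly 2.2 mM HEDTA and verify that free calcium is near the endolymph-like value of 40 µM. The larger resting transducer current helps retain BK. These numbers are only loosely established, so record fresh coils for comparison.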